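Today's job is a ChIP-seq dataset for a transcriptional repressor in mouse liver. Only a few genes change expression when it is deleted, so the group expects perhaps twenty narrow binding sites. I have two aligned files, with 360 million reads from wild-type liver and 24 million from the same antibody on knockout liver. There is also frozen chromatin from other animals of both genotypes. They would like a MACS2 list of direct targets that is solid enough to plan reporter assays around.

The ratio matters most here: the ChIP is fifteen times deeper than the knockout. I could let MACS2 scale it down, but that is not the same as having fewer reads. With so few sites, the whole library can give about half the peaks that smaller random subsets give. Duplicate removal may cap narrow peaks while background keeps growing, although that explanation is unproven. The evidence is limited to one factor and an early MACS2, so I need to measure the loss myself.

1. I'll estimate the fragment length, L, by strand cross-correlation.

2. Before removing duplicates, I'll draw five subsets at no more than about 1.5 times the knockout depth. The fraction is target over total, and 36/360 is 0.1, so I'll run `samtools view -b -s 1.1 wt.bam > sub1.bam`, then repeat with 2.1 through 5.1 to change the seed.

3. I'll call each subset against the knockout at q = 0.05. I'll also call the whole library as a diagnostic. If it gives fewer peaks, it won't define my confident set.

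4. To see whether the threshold hides anything, I'll rerun each subset with `-p 0.001 --scale-to large --nomodel --extsize L`. I expect hundreds of candidates or more, mostly noise.

5. I'll run irreproducible discovery rate (IDR) analysis on all ten pairs of relaxed lists and keep peaks that consistently pass 0.01.

6. If those match the default subset calls, the list probably isn't short merely because I was strict. Otherwise I'll try other depths and look for a stable list.

7. I'll browse both tracks around related genes, since a weak site can still escape, and report any additions separately.

The subsets share one library's artifacts, so the frozen chromatin should go to ChIP-qPCR against the knockout. With this few sites, I won't worry about having under 1% of reads in peaks or a normalized strand coefficient under 1.05. Relative strand correlation will tell me more.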